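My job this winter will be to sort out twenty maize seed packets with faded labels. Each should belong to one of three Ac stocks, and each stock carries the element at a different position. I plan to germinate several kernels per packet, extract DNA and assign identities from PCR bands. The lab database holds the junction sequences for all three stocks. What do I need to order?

If these positions were unknown, I would use transposon display, with linear cycles from an Ac primer, a few permissive cycles for a degenerate walker ending in a palindrome, and reamplification from their shared tail. That reaches unknown flanks without adapters or nested primers. Here the database gives me every flank I care about, so I only have to detect three defined junctions. Ordinary PCR answers that directly. I will order a specific flank primer and a facing Ac primer for each junction, and relabel each packet according to which pair amplifies.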